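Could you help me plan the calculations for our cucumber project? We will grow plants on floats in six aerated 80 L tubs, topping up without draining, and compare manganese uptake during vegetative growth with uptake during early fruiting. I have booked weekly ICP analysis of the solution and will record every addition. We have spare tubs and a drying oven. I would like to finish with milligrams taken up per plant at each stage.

Build the comparison around plant harvests. The weekly samples will show how much manganese leaves the solution, but the portion that never turns up in the crop can be negligible or more than half. That portion can also grow between vegetative growth and fruiting, so an apparent rise in demand could partly be a rise in unexplained loss. The reasons are not established, and chelation at pH 5.8 is no guarantee against it.

1. Plant the spare tubs too, so that you can harvest whole tubs at the end of each stage. Save some transplants as a baseline.
2. Measure the composition of the fresh solution. For each tub, add up what enters through the first fill, top-ups and pH adjustment.
3. At each harvest, dry, weigh and analyze young leaves, mature leaves, stems, roots and fruit separately. Young leaves cannot stand in for the canopy, since older ones can be several times richer in manganese.
4. Calculate plant content as the sum of dry mass (kg) × concentration (mg/kg) over all parts. Uptake during a stage is the content per plant at its end minus that at its start. Use these values for your comparison.
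5. Check each harvested tub using recovery = (uptake since transplanting + final solution concentration × final volume) / total input. Include several other nutrients, and repeat with another crop.

Low manganese recovery alongside 90 to 110% for most other elements points to a manganese-specific loss. Label it "unaccounted for" rather than root storage, as you have already counted the roots. An acid rinse of the tubs may be worth analyzing. A shift shared by every element calls for checking volumes and drying, while a lone value above 110% calls for rechecking the fresh solution.

For weeks without a harvest, present depletion only as the maximum possible uptake. Apply no standard deduction, and do not carry a correction from one stage to the other.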